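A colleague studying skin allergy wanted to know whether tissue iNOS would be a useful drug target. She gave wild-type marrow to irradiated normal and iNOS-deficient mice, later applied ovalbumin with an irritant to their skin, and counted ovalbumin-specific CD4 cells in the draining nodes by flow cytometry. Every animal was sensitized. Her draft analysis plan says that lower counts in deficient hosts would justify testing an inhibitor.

That reading could get the drug's direction backwards. Irradiated iNOS-deficient hosts may fail to trap lymphocytes, lowering counts even if iNOS normally restrains division. Intact knockouts can swell normally and give no warning. Evidence is limited and comes from infection, so she should check her own model. She needs unsensitized controls for each chimera, plus unirradiated mice of both genotypes with and without sensitization. Within each group, she should divide sensitized by unsensitized geometric mean node cellularity. Unless swelling is comparable, the effect on expansion remains unresolved.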